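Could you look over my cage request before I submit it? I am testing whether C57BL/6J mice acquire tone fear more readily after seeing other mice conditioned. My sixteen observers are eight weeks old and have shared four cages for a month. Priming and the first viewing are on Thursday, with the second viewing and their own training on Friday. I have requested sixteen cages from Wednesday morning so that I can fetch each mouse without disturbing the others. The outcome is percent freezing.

Request four cages, and move each established group together on Wednesday. Housing these observers alone from even a day beforehand can reduce freezing during their own training, which is the outcome you care about. Take them out only for procedures, leave waiting cagemates outside the testing room, and reunite them on Thursday night. On Friday, use a clean holding cage for about 15 minutes between viewing and training. The evidence is modest, so if you need to confirm the cost, compare observers with tone-only controls under both housing arrangements.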